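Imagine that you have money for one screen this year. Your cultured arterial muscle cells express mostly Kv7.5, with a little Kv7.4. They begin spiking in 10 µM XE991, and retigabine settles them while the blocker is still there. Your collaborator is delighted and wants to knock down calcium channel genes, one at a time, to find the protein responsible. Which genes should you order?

I would hold that order, because the protein may well be Kv7.5. Your collaborator is treating XE991 as an off switch. For Kv7.4 it nearly is, and retigabine gets very little back. But channels containing Kv7.5 keep something like half their current at this dose. Double a half, and you are back where you started. Retigabine can do better than that, so your screen could spend a year on the wrong family.

Spend a little time at the patch rig first. Measure current in vehicle, in blocker, and in both drugs, with Kv7.4-expressing cells for comparison. Take the third reading minus the second, and divide by the first minus the second. If you get about one or more, Kv7 rescue is a likely explanation. Not every lab sees the same thing, which is why you need your own number.

Then record voltage and calcium together. Do the cells repolarize as they settle? Does deeper block weaken that response? If retigabine still works once you have confirmed that almost no Kv7 current remains, order your library.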